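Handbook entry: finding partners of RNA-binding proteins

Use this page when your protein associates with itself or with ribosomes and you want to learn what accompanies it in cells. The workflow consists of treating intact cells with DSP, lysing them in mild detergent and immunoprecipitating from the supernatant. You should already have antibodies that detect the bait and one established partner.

Such baits can pellet at standard DSP doses (0.5–2 mM) yet remain soluble at a hundredth as much.

1. Start near 10 µM for 30 minutes at room temperature, because FMRP fragments stay soluble around 1–10 µM.
2. Titrate across 0.5–100 µM, including an untreated sample, because other baits are untested and a few halvings from standard stop too high.
3. Blot both fractions for bait and partner. To limit losses, use the highest dose before either pellet-to-soluble ratio clearly rises.
4. Check a non-reducing gel, since solubility doesn't demonstrate crosslinking.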